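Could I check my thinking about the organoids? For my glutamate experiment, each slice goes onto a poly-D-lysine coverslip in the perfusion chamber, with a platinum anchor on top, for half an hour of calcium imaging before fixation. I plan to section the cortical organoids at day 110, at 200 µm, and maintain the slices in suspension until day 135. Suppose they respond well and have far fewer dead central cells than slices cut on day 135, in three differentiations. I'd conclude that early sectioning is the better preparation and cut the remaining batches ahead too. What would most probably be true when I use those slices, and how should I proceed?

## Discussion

The two sets of slices are the same age at imaging, but one has had 25 days to recover and the other has just met the blade. Some of the extra death in fresh slices could therefore be cutting injury, and the early slices have also had time to shed dead material. That limits any claim that better oxygen supply explains the difference. It hardly affects the practical choice, though, because recovery time is part of what cutting ahead provides.

Could weeks in suspension make the slices unsuitable for the chamber? They may thicken, curl or round up, which could affect dye loading, glutamate access and contact with the coverslip. But the anchor holds them mechanically, so they need not grow onto the poly-D-lysine during a half-hour recording. Serious trouble with loading or access would also have appeared as poor responses, and these slices are supposed to respond well. Regrowth sufficient to starve the centre again should likewise have shown up in the dead cell counts.

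I also wonder whether early cutting changes the cells being studied. Severed processes regrow and glia may react, so I would not assume the circuitry matches that of an intact organoid. Yet the aim is to image glutamate responses in healthy slices, and fresh sections have their own injury. Cutting all the remaining batches early keeps that history the same across treatments.

Finally, I ask whether the pilot differs from the intended use, and I find no meaningful gap. The cutting age, thickness, culture period and recording age are the same, and three differentiations make a lucky batch unlikely.

I expect, with reasonable confidence, that the remaining slices will stay put under the anchor, respond well and have healthier centres than freshly cut ones. I would go ahead with sectioning at day 110 and imaging at day 135 as planned.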